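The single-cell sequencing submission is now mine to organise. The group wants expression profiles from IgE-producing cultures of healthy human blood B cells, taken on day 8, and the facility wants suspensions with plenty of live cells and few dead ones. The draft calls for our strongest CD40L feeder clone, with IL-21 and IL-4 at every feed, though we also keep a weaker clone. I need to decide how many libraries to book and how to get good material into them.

Library numbers depend on the live harvest, so I should fix the culture before doing any booking arithmetic. IL-4 costs human blood B cells both viability and yield when they grow on CD40L feeders with IL-21, and the first-week cost is larger on a high-CD40L clone. The draft picks exactly that pairing. A dead-cell cleanup would tidy the suspension, but it wouldn't bring back the missing cells.

If any activated B cells would do, I'd simply omit IL-4. That would forfeit the IgE this project is about, so my best move is to change feeders. The low-CD40L clone gives better survival and expansion with IL-4, and IgE appears by day 8. I still expect some loss, and I'll plate spare wells for it.

I'll rewrite the draft for 4,000 low-CD40L feeders per well, followed next day by 1,000 B cells, 10 ng/mL IL-21 and 0.5 ng/mL IL-4. The half-medium changes on days 3 and 5 will replenish IL-21 only. I'll reserve the day 8 slot now and set the final library number from that morning's live count.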